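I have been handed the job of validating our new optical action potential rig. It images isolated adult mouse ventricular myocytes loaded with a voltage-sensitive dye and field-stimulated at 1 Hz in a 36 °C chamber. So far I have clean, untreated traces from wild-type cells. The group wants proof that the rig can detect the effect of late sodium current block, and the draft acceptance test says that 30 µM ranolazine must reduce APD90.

A perfectly good rig could fail that test. The dye reports the net effect of every current a drug touches, just as an electrode does, and in these cells the net effect of 30 µM ranolazine is a longer APD90. I am tempted to dismiss off-target effects because mice barely use IKr, but that excludes only one target. Other potassium currents could be responsible, although the mechanism is unsettled.

I will rewrite the test around 10 µM eleclazine. It is more selective and should shorten APD90 in our wild-type cells, whose basal late current appears large enough to matter.

I will image each cell before and after addition and compute 100 × (APD90 after − APD90 before)/APD90 before. If our frame rate resolves APD25, I will also take APD90 − APD25. Vehicle cells will get identical timing and illumination, and I will have sister cells patched to confirm late current block.

Neither drug response is backed by much data, so I need pilot recordings before setting a numerical pass mark.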